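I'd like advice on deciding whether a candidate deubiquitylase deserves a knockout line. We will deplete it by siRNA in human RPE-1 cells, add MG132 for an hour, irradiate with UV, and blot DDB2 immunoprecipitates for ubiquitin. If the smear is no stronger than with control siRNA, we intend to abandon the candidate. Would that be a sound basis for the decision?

A smear reflects ubiquitin attached, minus whatever is removed or degraded. MG132 given before UV can suppress DDB2's induced ubiquitylation, leaving your enzyme little to remove and hiding a real hit. Labs disagree on this effect, so first test control cells with vehicle or MG132, both irradiated and unirradiated. Take ubiquitin over recovered DDB2, with unirradiated vehicle as the baseline. If the UV response survives intact, proceed with your design. If it weakens, compare the siRNAs without MG132 and base the knockout decision on those blots.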